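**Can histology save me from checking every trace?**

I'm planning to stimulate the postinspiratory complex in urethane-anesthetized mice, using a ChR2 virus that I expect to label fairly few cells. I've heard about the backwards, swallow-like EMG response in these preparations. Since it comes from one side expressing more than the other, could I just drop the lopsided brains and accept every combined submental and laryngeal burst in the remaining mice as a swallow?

**Best answer**

A swallow peaks in the submental muscles first and holds its duration, while the backwards response peaks in the laryngeal muscles first and grows with the pulse. Only the traces show that difference.

Your shortcut assumes that imbalance is the cause. The reversal probably reflects either too few recruited neurons or mostly one-sided recruitment, but those occur together, and injection placement and anesthetic depth may vary too. A balanced brain with few labeled cells could still inflate your count.

For every mouse, subtract submental peak time from laryngeal peak time, and plot burst duration against pulses spanning 40 to 200 ms.

To probe your explanation, use a mouse that swallows to both water and light. Interleave bilateral and unilateral pulses of 40 and 200 ms early in the breath, dimming each stepwise until swallowing fails. Reversal confined to unilateral light favors asymmetry, while reversal under dim bilateral light too favors low total drive. No reversal points toward placement or animal state.

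Whatever the histology shows, count positive-lag bursts that outlast short pulses, and report negative-lag bursts that scale with the pulse separately as ambiguous.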